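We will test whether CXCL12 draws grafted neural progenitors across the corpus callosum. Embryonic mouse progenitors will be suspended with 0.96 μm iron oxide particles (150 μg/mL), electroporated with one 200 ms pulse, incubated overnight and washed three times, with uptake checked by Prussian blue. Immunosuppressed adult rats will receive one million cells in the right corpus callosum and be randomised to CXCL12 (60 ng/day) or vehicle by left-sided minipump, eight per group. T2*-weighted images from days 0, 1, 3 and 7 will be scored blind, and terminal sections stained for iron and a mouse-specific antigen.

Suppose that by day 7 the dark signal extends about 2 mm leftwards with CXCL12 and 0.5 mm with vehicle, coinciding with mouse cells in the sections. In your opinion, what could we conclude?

Iron oxide particles disturb the local magnetic field and darken T2*-weighted images wherever they lie, whether inside grafted cells, free in tissue or within host macrophages that have eaten dead cells. The dark area also extends somewhat beyond the particles themselves. Images alone therefore cannot establish that progenitors have moved.

For scavenged iron to explain this result, however, the leftward extension would have to contain iron without graft cells. Here it coincides with a mouse-specific antigen in a rat brain, so donor cells are present along the track. Both groups share the labelling, injection and pump placement, making injection spread or image blooming a poor explanation for an extra 1.5 mm, and the day 0 scans establish each starting position. Covering 2 mm in a week requires roughly 12 μm per hour, a plausible pace for neural progenitors.

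Provided the difference is clear against variation among the eight rats per group, we can conclude that CXCL12 infusion increased migration of the grafted cells along the corpus callosum towards the infused side, and that MRI tracked it.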